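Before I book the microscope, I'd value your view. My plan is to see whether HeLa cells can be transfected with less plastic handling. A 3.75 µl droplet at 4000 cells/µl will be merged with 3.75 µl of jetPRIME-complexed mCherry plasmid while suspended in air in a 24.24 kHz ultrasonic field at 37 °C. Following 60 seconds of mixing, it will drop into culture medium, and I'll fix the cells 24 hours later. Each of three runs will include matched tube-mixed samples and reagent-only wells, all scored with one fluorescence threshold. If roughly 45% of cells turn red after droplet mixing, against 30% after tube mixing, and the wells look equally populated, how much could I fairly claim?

The levitated cells receive ultrasound and the tube cells do not, so acoustic injury would not cancel in the comparison. To explain a rise from 30% to 45% by selective killing, it would have to remove about a third of all cells, exclusively from those destined to remain negative. Equally populated wells argue against that. Levitation also typically uses pressures of a few kilopascals, well below the roughly 100 kPa needed for cavitation at this frequency. Serious damage or sonoporation in one minute is therefore unlikely, although subtle stress would go unmeasured.

Evaporation is another unshared effect. A 7.5 µl droplet might lose roughly a few percent of its volume in humid air, or around a tenth in dry air, while cooling somewhat. This brief change leaves the DNA dose per cell intact and is unlikely to produce a 1.5-fold gain on its own.

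The more substantial risk lies in assigning a cause. Levitation changes stirring and liquid transfer as well as wall contact. Better encounters between cells and complexes could raise expression, as could smaller losses to tubes and tips, and a shared threshold would faithfully record either. Unless they are washed out, complexes also remain available for hours in the culture well. These points limit the explanation, but they leave the comparison of the two procedures valid.

If the difference holds in all three runs, it would be fair to claim that HeLa cells can be transfected after contact-free mixing, with about 15 percentage points more mCherry-positive cells than this tube protocol gives and no obvious cell loss at 24 hours. That answers the feasibility question and justifies booking the microscope, ideally with nuclear counts to confirm the similar densities. Attributing the gain specifically to avoiding plastic would require further comparison with low-binding tubes and matched agitation.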